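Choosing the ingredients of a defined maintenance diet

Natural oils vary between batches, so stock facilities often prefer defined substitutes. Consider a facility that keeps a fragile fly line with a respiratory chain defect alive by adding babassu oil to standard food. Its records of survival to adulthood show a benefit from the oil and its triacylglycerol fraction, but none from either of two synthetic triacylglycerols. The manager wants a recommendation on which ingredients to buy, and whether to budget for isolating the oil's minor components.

The purchasing decision depends on whether the two synthetic fats are really inactive. Standard fly food usually contains nipagin, a preservative capable of harming mitochondria. In an already compromised animal, nipagin plus a slightly toxic preparation may abolish a benefit that the natural oil still delivers. Neither a working positive control nor consistent records exclude this. The facility could therefore fund a long search while already owning a suitable ingredient.

First, inventory the additives in everything the larvae eat or touch, and flag those that stress mitochondria.

Second, and most importantly, prepare food with and without the suspect preservative. On each version, compare no supplement, each synthetic fat and the oil, retaining the existing doses and delivery. Food with neither preservative nor supplement shows what omission alone accomplishes.

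Third, rear a healthy line on all eight diets. Even slightly lower survival warns of adverse effects from a preparation.

Fourth, allow at least five independent groups of 25 first-instar larvae per condition, expanding if variation is large. Use fresh food and track microbial growth, which also matters for routine stock keeping.

Fifth, find each fat's benefit by subtracting unsupplemented survival on the matching food. Subtract its benefit with preservative from its benefit without to estimate masking, and calculate uncertainty with groups as replicates.

The recommendation follows from these comparisons. A fat that beats its control on preservative-free food is a candidate for a diet made that way, although it must be compared with the oil before being treated as a full replacement. If omission helps every group equally, the preservative is harmful but the fats' failure remains unexplained. Continued failure justifies work on purity, dose, uptake and combinations, followed by further fractionation.

Support for masking is limited to one fly mutant, and impurities or microbes could contribute to it. The facility should base its order on its own test.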